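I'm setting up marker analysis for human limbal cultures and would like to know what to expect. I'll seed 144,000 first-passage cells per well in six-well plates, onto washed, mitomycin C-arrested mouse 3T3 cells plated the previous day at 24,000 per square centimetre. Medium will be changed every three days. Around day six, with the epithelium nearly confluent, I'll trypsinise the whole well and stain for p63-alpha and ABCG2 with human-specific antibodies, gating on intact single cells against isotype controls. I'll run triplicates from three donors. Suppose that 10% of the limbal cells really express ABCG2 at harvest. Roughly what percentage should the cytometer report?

The straightforward expectation is about 10%. What could lower it is the feeders, since any that survive will be harvested, pass much of your gating and count as negative with a human-specific antibody.

A well has about 9.6 cm², so you start with roughly 230,000 feeders. They outnumber the limbal cells at seeding, but they cannot divide, while a nearly confluent epithelium should contain very roughly a million cells. Even if every feeder remained, you would read about 8%. In practice, expanding colonies push the feeders aside and lift them off, and they are lost with medium changes and the rinse before trypsin. If a tenth to a quarter remain, as a rough estimate, they make up about 2 to 5% of the harvest, giving a reading of 9.5 to 9.8%. That shift is smaller than the usual variation from gate placement or between donors.

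With the epithelium nearly confluent, the simple expectation holds, and the cytometer should report roughly 9 to 10% ABCG2-positive cells.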